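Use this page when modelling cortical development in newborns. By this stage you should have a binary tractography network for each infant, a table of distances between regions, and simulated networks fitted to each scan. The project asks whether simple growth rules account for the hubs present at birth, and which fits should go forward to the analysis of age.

Neighbouring cortical regions form many triangles, so moving short edges readily alters clustering. Max(KS), the worst distributional mismatch in degree, clustering, betweenness and length, reacts less to length-matched moves of long edges, although these unsettle hubs more. A low value is mainly evidence about short connections.

1. Build calibration curves, because the supporting evidence is one network and infant magnitudes may differ. Substitute absent edges of similar length, once per edge, in ascending, descending and random length order. Average about 30 runs of every KS component and degree correlation.
2. Always record the fraction of real edges recovered, and of simulated edges that are false, in short, middle and long bands. This exposes the errors that the score underweights. Scale down the usual 30 and 90 mm boundaries for smaller brains.
3. Rank-correlate simulated and observed degrees, since this tests whether the same regions are hubs.
4. Compare pairs of similarly aged infants at equal parcellation and density to set a realistic target. Accept a fit as reproducing hubs only if it reaches their range on both degree correlation and max(KS).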